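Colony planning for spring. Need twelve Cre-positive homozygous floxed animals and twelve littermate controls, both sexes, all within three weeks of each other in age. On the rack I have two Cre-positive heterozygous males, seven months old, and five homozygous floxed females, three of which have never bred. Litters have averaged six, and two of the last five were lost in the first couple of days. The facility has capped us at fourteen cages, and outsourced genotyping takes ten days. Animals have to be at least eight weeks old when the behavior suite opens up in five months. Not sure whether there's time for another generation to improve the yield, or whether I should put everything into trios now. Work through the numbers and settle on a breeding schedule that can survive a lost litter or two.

Breed another generation, starting today. Your cross yields 25% targets, so five litters give only seven or eight before losses. Births are needed by week 13 or just after.

1. Set up two trios now, rotating in the fifth female.
2. Biopsy pups at day seven, so genotypes precede weaning. Keep homozygous floxed animals.
3. At week 10, mate the original females and roughly five daughters to young homozygous males, with Cre on one side only. Five or six cages suffice, and half the pups are targets.
4. Seven litters minus two lost gives about 15 targets and 15 controls. Genotype for germline deletion too.

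Timing is tight, so prime females with male bedding three days beforehand, and leave newborns undisturbed. Reserve a later behavior slot for any shortfall.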